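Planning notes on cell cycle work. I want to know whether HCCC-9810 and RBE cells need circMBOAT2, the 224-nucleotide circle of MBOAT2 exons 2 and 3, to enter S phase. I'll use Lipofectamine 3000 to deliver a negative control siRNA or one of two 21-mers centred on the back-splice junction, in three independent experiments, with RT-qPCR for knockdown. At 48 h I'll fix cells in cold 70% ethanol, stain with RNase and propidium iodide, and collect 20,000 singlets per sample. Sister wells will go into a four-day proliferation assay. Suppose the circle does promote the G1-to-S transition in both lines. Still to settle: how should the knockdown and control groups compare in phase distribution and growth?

Let's start with what we measure. Propidium iodide reports DNA per cell, so we get the shares of cells at 2N, 4N and in between. With RNA digested and doublets gated out, a slower exit from G1 appears as a larger 2N peak and a thinner S region. If the circle did nothing, we would expect matching histograms and growth curves despite good knockdown.

What else could give us that shift? Linear MBOAT2 mRNA contains both exons, so we might worry about silencing it too. But the end of exon 3 meets the start of exon 2 only in the circle. A centred 21-mer has only about ten contiguous matching bases at either site in the linear message, far short of what efficient Ago2 cleavage needs. Seed pairing could cause some repression, but it is usually weak in coding sequence. To mislead us, it would have to remove enough MBOAT2 to slow cycling, which is unlikely. We can confirm this in the same RNA using primers outside exons 2 and 3, alongside divergent primers for the circle.

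Could culture conditions imitate or hide the effect? Lipid stress is shared with the negative control, so it should largely cancel. Confluence could push the faster-growing controls into G1 and narrow the gap, but seeding to stay subconfluent through harvest takes care of that.

So, if the circle promotes S-phase entry, we should see a higher G0/G1 fraction and a lower S fraction at 48 h with both siRNAs in both lines, with G2/M unchanged or somewhat lower. The knockdown wells should grow more slowly, with the gap widening over the four days. Because depletion is partial, we expect slowing rather than complete arrest, and its size may differ between siRNAs and lines. The design should show this as planned.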